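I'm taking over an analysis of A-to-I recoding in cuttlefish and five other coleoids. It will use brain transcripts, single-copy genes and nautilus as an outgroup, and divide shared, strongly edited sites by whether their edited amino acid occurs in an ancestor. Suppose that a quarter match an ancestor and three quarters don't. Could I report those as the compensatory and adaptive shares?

I would be turning two kinds of history into two kinds of function. That works only if each history belongs to one function, and a record of what has been tried doesn't rank the options available today.

In my matching quarter, G was once tolerated, yet having both variants might beat having either alone. In the other three quarters, plain G might now be best. I could undercount adaptation in one group and overcount it in the other, with no reason for the errors to cancel.

So ancestry can't supply the shares. I'll pool the groups and work out how many substitutions should have happened if editability had no value. For each path, I'll leave the descendant out of both ancestral editing calls and conservation filtering. Sites above 10% editing give recoding and synonymous counts N and S, and those below 5% give Nw and Sw. Taking weak sites to prefer A, and stronger unwanted editing to be purged at least as thoroughly, at most S × Nw/Sw of N prefer A. They get the background nonsynonymous A-to-G rate, and the rest get the synonymous rate.

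If observed replacements fall significantly short of simulations, I'll remove a never-substituting share of N until the median matches. That share is my adaptive estimate. Labs still disagree over whether these sites resist replacement at all, so I'll report how it moves when I change species sampling alone and the ancestral editing rule alone.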